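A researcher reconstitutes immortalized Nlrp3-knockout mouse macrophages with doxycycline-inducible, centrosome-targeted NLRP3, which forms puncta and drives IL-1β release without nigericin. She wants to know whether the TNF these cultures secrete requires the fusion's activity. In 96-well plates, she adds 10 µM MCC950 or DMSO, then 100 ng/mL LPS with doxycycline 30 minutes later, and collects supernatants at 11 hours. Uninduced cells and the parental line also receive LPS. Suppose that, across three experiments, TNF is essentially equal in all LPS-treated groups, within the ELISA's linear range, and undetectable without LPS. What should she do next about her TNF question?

The question is whether TNF secretion requires the fusion, so start with what a requirement would predict. TNF should fall when the fusion is absent or inhibited. Alternatively, LPS acting through TLR4 and NF-κB could supply it all, since TNF is shed by ADAM17 and needs neither caspase-1 cleavage nor gasdermin pores. Equal secretion across the LPS groups fits the second prediction, provided nothing has concealed a difference.

First, MCC950 might fail to inhibit an NLRP3 construct forced to cluster at the centrosome. That would matter if the drug comparison stood alone, but uninduced cells make just as much TNF. Leaky expression could in turn weaken the uninduced control, but the parental knockout line has no construct to leak and gives the same answer. Confirming drug activity through IL-1β therefore could not change this conclusion.

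Next, consider whether the measurement could have flattened the groups. The readings lie within the ELISA's linear range, which excludes assay saturation, and TNF is undetectable without LPS, which excludes a constant background. Agreement across three experiments makes a plating accident unlikely.

Timing deserves the longest look. LPS induces TNF within the first few hours, whereas doxycycline needs time to build up the fusion, so much of the TNF collected at 11 hours may predate the puncta. Later pyroptosis could also trim production in induced wells. A small late contribution might thus go unseen in the accumulated total. However, she asked whether the TNF these cultures secrete requires the fusion, and cells lacking it already produce the full amount. A time course would address a different question that nothing here prompts.

She should record that LPS-induced TNF secretion does not require the fusion's activity under these conditions, and close the question without another experiment. The parental comparison makes that reading very secure. The existing TNF data can serve as evidence that the groups responded comparably to LPS as she continues her IL-1β work.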